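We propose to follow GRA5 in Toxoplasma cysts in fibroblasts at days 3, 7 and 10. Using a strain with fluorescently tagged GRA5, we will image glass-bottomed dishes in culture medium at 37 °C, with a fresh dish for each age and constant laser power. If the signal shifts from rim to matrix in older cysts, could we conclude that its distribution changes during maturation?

An apparent departure from a boundary makes me ask whether sample preparation removed something. Weak attachments often fail during processing, as when salt and dilution part two oppositely charged proteins on a sizing column. In immunostained cysts, continuous 0.01% saponin strips GRA5 increasingly with age and produces just this pattern. That is why such work pairs a 10-minute pulse with more strongly permeabilized coverslips for young walls.

Extraction needs an extracting step, though, and your cysts are imaged alive in medium. No detergent ever reaches them. A shift would therefore support a real change in the distribution of tagged GRA5. Go ahead as proposed, measure rim and matrix intensity at each cyst's widest plane, subtract background, and compare the ratios across ages.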